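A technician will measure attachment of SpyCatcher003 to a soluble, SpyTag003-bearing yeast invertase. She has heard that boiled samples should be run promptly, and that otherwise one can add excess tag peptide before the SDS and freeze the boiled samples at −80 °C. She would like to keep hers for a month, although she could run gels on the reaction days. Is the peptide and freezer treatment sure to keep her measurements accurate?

Question 1. Can she count on the treatment?

No. Both the peptide quench and the deep freezing are untested. The problem they address is that prolonged storage of denatured samples raises apparent coupling for original SpyCatcher with tagged virus-like particles, which is known through bench work and not published measurement. For her newer pair and soluble enzyme, she should treat this as an open possibility.

Question 2. What would justify a month's storage?

An ordinary lane would not, because early and late conjugate migrate together. She must boil each partner alone in sample buffer and mix them at gel concentrations, then boil a real reaction alongside, including the peptide treatment for both samples. She runs part of each at once and the rest after a month at −80 °C. The control must remain conjugate-free, and the reaction's conjugate fraction, conjugate/(conjugate + uncoupled invertase), must be unchanged.

Question 3. What should she do now?

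Immediate loading removes the storage interval regardless of mechanism. Since gels are available, she should run each sample directly after boiling and report those values.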